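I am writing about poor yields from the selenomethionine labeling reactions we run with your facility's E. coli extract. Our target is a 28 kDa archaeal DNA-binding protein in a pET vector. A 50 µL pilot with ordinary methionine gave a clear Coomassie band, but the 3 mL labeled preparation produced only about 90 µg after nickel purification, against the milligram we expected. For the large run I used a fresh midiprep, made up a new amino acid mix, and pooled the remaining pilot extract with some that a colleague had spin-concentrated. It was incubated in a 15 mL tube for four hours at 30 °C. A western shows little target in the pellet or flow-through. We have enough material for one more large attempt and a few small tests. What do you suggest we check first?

Check aeration first. A 3 mL reaction in a 15 mL tube has far less surface per volume than your pilot, and many extracts depend on oxygen for much of their ATP. Your western points to poor synthesis, since little was lost in the pellet or flow-through.

The new amino acid mix is my next suspect, because tyrosine dissolves poorly, the pH can be off, and selenomethionine oxidizes. After that come the midiprep, which may carry RNase or ethanol, and the pooled extract, since concentrating can damage it or shift the magnesium and NTP optima.

Repeat the 50 µL pilot alongside four single substitutions: selenomethionine, the new mix with methionine, the midiprep and the pooled extract. If the pilot extract is gone, use fresh extract as the reference. Add one reaction with all the large-run ingredients and compare by western. If that one works, the vessel is almost certainly responsible. Otherwise, remake the mix, repurify the DNA or replace the extract as indicated, using fresh selenomethionine and about 2 mM DTT. Before discarding the pooled extract, try it diluted to the pilot's protein concentration, since too much extract can lower yield with a standard premix.

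For the final run, test 50 µL of the actual master mix recipe first, then spread the reaction in a humidified Petri dish with gentle rocking. Splitting it into sixty pilot-sized reactions is safest. Dialysis against ten volumes of feeding solution, also containing selenomethionine, is worthwhile if you need more yield.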